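Anyone running western blots would assume that an antiserum still binds when a protein is modified outside the stretch it was raised against. Yet I read that a fatty acid attached just beside that stretch can erase the band, possibly by masking the site. My takeaway is that a change of form can pass for scarcity.

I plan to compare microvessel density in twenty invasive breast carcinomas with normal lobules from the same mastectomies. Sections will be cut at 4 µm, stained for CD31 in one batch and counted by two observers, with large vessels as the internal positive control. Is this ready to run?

I too am asking one antibody for a total, which will fall short wherever the target takes a form it can't see. CD31 staining is my antiserum, and lobular capillaries may be my invisible form. If so, the normal baseline shrinks and I exaggerate any increase in tumours. The match is loose, though: these capillaries seem to express little CD31, so I need another protein, where the blotter needs only another binding site.

Most can show CD36 with no detectable CD31 or von Willebrand factor, while carcinoma vessels carry CD31 and largely lack CD36. Not every lab finds this, so I'll pilot both stains on the same sections first. I'll exclude adipocytes, verify CD36-only profiles by red cells and laminin sheaths, and calculate their share in each tissue. My density will count every validated vessel with either marker once.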